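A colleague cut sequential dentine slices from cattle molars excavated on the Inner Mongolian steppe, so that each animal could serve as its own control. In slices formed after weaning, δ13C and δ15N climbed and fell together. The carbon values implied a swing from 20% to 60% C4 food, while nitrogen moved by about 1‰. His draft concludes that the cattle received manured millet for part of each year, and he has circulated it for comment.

Comparing an animal with itself does not control for seasonal changes in pasture. This region's wild C4 herbs can exceed neighbouring C3 herbs in δ15N by roughly 1–5‰, depending on species, with 2.3‰ a working average. First subtract that offset times the swing in C4 intake: 2.3‰ × 0.40 is about 0.9‰, leaving just 0.1‰. Wild forage is thus sufficient, although millet remains possible. Carry the errors through, and rerun across that range and with zero or negative offsets. Reports of the offset conflict, so verify it in contemporary wild grazers' teeth.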